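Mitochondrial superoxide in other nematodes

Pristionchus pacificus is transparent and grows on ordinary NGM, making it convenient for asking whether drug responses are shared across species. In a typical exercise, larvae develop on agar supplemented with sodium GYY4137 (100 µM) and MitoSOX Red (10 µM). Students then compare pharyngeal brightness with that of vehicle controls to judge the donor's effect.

Faint animals here may simply lack working dye, because the donor can quench MitoSOX before either is ingested. Support for this is only qualitative, so examine the mixture on animal-free plates and in superoxide-generating buffer. Subtract the matching dye-free background from each reading, then divide the donor value by the vehicle value. A result reproducibly under one signals incompatibility.

Give GYY4137 on its own plates, rinse the animals three times in M9, and only then stain all groups on donor-free agar. Try this untested adaptation on a small scale first.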